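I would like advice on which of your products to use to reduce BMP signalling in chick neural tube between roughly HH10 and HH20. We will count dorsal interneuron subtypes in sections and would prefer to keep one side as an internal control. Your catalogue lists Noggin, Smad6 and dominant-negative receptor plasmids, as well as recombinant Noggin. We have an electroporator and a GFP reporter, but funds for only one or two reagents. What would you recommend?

I recommend the Smad6 plasmid, co-electroporated with your GFP reporter. Smad6 acts within transfected cells, preserving the opposite side as your control, whereas Noggin in either form can spread across the midline.

Start with 1 to 2 µg/µl Smad6 and 0.5 µg/µl GFP at HH10 to HH12, using five 50 ms pulses at about 20 V, with electrodes 4 mm apart. Include GFP-only embryos, and count only sections with good dorsal expression.

Your best second purchase is a phospho-Smad1/5/9 antibody, to confirm inhibition after about 24 hours. Use it to find the lowest effective plasmid dose, since strongly overexpressed Smad6 may also dampen related activin/Nodal signalling. If you already have the antibody, add the dominant-negative receptor, which provides independent confirmation that changes in your counts reflect BMP loss, and a fallback if Smad6 is weak.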